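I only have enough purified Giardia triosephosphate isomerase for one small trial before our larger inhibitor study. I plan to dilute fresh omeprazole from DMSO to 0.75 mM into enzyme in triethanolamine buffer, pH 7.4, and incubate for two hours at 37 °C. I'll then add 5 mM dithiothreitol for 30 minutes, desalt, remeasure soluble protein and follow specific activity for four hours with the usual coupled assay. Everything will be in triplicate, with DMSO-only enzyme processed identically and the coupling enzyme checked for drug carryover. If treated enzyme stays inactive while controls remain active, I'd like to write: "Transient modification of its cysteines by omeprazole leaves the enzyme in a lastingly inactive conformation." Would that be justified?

My sentence makes two claims: that the modification is gone, and that the inactivity outlasts it. I need evidence for both.

DMSO and hours at 37 °C could damage the enzyme, but the matched controls cover that. Precipitation and column losses are handled by remeasuring soluble protein. Residual drug could inhibit the coupling enzyme, which I'm checking, and its absorbance could skew the protein reading, though hardly enough to mimic near-complete inactivation.

Omeprazole activates slowly at pH 7.4, but at 0.75 mM even 1% conversion supplies 7.5 µM of reactive species. I expect mixed disulfides with cysteines. However, two warm hours also give it time to form other breakdown products, and I can't assume that everything that attaches will be reducible.

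Then there is DTT. At 5 mM it should quench the remaining reactive drug and cleave exposed disulfides, but it has to reach them. An adduct tucked into a pocket or the dimer interface could survive 30 minutes, as could a buried protein disulfide formed when a second cysteine displaces the drug. Desalting removes neither.

So an enzyme that is still modified would be soluble and inactive for four hours, just like one that has shed the drug and stayed misfolded. None of my controls separates them, and "transient" depends on that distinction. Intact mass under denaturing, nonreducing conditions needs only a few micrograms, and alkylating free thiols during denaturation would make hidden disulfides visible as missing labels. Fully restored cysteines in inactive protein would support a lasting structural change, although I would still be inferring that cysteine modification caused it.

The sentence isn't justified by this design. I'll run the trial, reserving a little desalted treated and control enzyme for that mass measurement. On activity alone, I'll write: "Omeprazole caused inactivation that persisted for four hours after DTT treatment and desalting."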